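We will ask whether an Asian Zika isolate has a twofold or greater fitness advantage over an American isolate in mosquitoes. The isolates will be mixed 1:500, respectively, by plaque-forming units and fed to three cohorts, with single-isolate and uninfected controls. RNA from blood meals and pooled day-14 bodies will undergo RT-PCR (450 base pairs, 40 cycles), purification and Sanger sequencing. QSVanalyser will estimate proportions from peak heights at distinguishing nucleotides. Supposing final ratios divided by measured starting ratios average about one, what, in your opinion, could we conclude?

I start with what a Sanger peak measures, which is fluorescence from terminated fragments, plus baseline noise, dye bleed-through and spillover from neighbouring peaks. A minor base usually needs to reach roughly 5% or more to be measured reliably. At 1:500, the Asian isolate makes up about 0.2% of the mixture. A twofold advantage takes it to 0.4%, and even a tenfold advantage gives only about 2%.

What would I see if there were no Asian virus at all? There would still be a small signal at each distinguishing position. Because that background depends largely on sequence context, it would be similar in blood meals and bodies, and dividing one by the other would give about one. Background correction would merely leave unstable values near zero. Forty PCR cycles do not help, because both templates amplify together. Differences in genomes per plaque-forming unit could lift the starting share, but it would take a difference of roughly 25-fold, in the right direction, just to reach 5%.

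I also wonder whether unequal peak heights or amplification could distort the ratios. Within the measurable range, a consistent bias largely cancels when final ratios are divided by starting ratios, so that worries me little. That cancellation cannot recover a signal buried in noise, however.

Then there is the midgut bottleneck. Few virions establish each infection, so most mosquitoes would probably never acquire the rare isolate, and its share in a pool would depend heavily on chance.

I would conclude nothing about a twofold advantage, since a value near one is expected with or without it. The American-only control will probably look just like the mixed samples, which you can check directly. I would repeat the comparison near 1:1, using known RNA mixtures to confirm that the assay resolves a twofold shift.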